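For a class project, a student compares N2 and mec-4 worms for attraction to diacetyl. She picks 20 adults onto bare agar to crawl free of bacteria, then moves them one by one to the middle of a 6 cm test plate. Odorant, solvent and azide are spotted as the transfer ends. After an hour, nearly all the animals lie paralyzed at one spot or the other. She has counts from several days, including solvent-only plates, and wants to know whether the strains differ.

**1. Was it fair to both strains to present the odor immediately?**

Yes. Immediate presentation becomes unfair when mec-4 worms have been washed, because they then clump for around a quarter of an hour while wild type is already following the odor. In that case, all strains need time to spread out before the odorant goes down. Her animals were moved individually with a pick and never washed, so that source of delay is absent. She can analyze the counts she has, with no need to repeat the work with a waiting period.

**2. How should she get from counts to a comparison?**

First, she should confirm that she counted paralyzed animals within the same area at each spot, such as one microscope field. Second, she should check that the strains had equal time and the same temperature, within 18–22°C. Third, she calculates an index for every plate as (odor − control) / (odor + control). Animals at neither spot are left out, since including them would drag a slower strain toward zero. Fourth, she records the fraction trapped on each plate, which shows how many choices support its index. Fifth, she checks that the solvent-only plates average close to zero. Finally, she estimates the difference between strains with a confidence interval, treating plates as replicates and accounting for the day of testing.

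**3. What most limits her conclusion?**

The main limit is the small number of worms. With 20 trapped animals, a single worm changing sides moves the index by 0.1, so plates will vary a good deal by chance. She should plot every plate and run more if the interval is too wide to answer her question. Her conclusion also applies only to diacetyl at the dilution she used. A broader claim about smell would require several dilutions and other odorants, since mec-4 need not differ from N2 in the same direction for all of them.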